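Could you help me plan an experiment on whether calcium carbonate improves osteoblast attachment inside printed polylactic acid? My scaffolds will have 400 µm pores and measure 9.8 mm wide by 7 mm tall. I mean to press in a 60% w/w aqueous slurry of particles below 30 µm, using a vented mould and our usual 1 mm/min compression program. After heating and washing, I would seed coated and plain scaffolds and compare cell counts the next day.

A quick comparison could suggest that the mineral does nothing, when your cells had hardly met any. In practice, a 1 mm/min program coats these scaffolds sparsely even though it finishes at the right load. Uptake increases with speed up to about 100 mm/min.

Choose a force below the yield point of a spare, and check on another that a fast stroke stops in time. Add 1 mL of slurry to each weighed scaffold and go straight to that force at 100–200 mm/min. Unmould, heat in the packed powder at 155 °C for 45 minutes, cool, sonicate in water for 30 minutes, and dry.

Before seeding, look for a gain of roughly 6–8% of final mass and for particles inside a sectioned sample. Expect about 60% surface coverage and pores near 350 µm. Pressing and heating could contribute to that narrowing through polymer flow, so untreated controls differ by more than mineral alone.

Seed the rapidly pressed scaffolds, and report any difference from plain ones as the effect of the whole coating treatment.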